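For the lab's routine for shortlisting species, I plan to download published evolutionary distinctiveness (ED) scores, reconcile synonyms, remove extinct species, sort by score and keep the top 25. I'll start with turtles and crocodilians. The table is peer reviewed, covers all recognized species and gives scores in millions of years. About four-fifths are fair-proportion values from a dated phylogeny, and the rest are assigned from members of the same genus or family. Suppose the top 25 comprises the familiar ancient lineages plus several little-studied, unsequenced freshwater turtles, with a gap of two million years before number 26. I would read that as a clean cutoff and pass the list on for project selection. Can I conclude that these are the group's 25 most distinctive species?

If these are the 25 most distinctive species, the table should place the ancient lineages near the top, perhaps alongside some neglected ones. Complete coverage, common units and reconciled synonyms remove several ordinary ways of getting that ranking wrong. Removing extinct species without recalculating could understate the scores of their surviving relatives, but would not explain unexpectedly high scores.

The unsequenced freshwater turtles need more thought. Their scores presumably belong to the fifth assigned from relatives, so they describe the genus or family rather than the species' own position. A recently diverged turtle could inherit a high value simply because its only sequenced relative sits on a long branch.

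Fair proportion makes this especially consequential, because each branch is divided among its descendants. A species alone on a 60-million-year branch receives all 60 million years. If an omitted sister split from it 10 million years ago, each should receive 35 million from that part of the tree. Copying the original score would give both 60, inflating the sequenced species as well as the unsequenced one. Whether this table does exactly that depends on its method, and findings on the accuracy of assigned scores are mixed, but assignment errors could easily exceed two million years.

The gap does not distinguish these possibilities. Species borrowing from the same relatives tend to receive similar scores, so they can cross the cutoff together and leave an apparently clean break beneath them. Nor do the familiar lineages or peer review validate those particular placements. Since several shortlisted species are affected, the uncertainty could change which projects are chosen.

The plan establishes the 25 highest published scores, but not the 25 most distinctive species. I recommend passing on a provisional list in which assigned scores, and those of close relatives that could share their branches, are marked as uncertain, with the next-ranked tree-based species included as alternative candidates.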